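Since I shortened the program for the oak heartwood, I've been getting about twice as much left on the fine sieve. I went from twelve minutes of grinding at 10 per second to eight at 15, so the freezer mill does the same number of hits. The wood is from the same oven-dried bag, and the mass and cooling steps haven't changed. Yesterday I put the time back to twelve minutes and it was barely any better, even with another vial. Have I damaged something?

Probably not. The likeliest cause is the higher rate, assuming yesterday's run was still at 15. The coils pull the impactor back and forth, and at 15 per second it may be reversed before it has crossed the vial and struck at full force. You get the same count on paper but weaker hits, and extra time does little for something as tough as oak. Getting the same result in another vial also argues against vial damage.

Go back to 10 per second for twelve minutes, with the original cycle lengths and cooling breaks. Ideally, run a fresh portion at 15 in the same session, sieve both for the same time and weigh what remains. If 10 gives your old result, the mill is fine.

If both are poor, check that the nitrogen stays at the proper level and that the wood hasn't picked up moisture since the bag was opened. Redry a portion, let the vial warm before opening it, and make sure the sieve isn't clogged. If the original program still fails after that, especially with a weak or irregular rattle, inspect the impactor and end plugs and have the coil and drive checked.

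To save time afterwards, stay at 10 and try eight and ten minutes, or start with smaller chips. Precooling the next vial during each run also helps.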